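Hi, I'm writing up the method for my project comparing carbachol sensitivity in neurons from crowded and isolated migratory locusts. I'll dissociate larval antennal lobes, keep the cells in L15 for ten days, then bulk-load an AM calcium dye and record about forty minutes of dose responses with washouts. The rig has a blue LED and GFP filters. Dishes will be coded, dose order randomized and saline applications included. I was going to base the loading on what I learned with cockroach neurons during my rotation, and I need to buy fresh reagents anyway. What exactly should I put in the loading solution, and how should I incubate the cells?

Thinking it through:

A blue LED and GFP filters point me to a green, single-wavelength dye, so there will be no ratio to correct for a changing dye content. The usual choice would be Fluo-4 AM, but I need it to last through forty minutes of washes.

Bleaching looks manageable, since 50 ms exposures once a second total only two minutes of light. Receptor desensitization should be limited by brief applications and washouts, with randomized order spreading what remains. Dye export, however, runs continuously. Losing just 2% per minute would leave about 45% by the end, and 5% would leave about 13%. Insect cells can actively export dyes, and I can't assume that retention in cockroach neurons carries over to locust neurons cultured for ten days. Randomization cannot recover small responses that have sunk into background. I don't know the actual loss rate here, but since reagents are being bought anyway, I favour Cal-520 AM, which fits the filters and is generally retained better.

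For each millilitre, 2.5 microlitres of a 2 mM stock in dry DMSO gives 5 micromolar dye. Premixing that with 1 microlitre of 20% Pluronic F-127 in DMSO gives 0.02% Pluronic and 0.35% solvent, which should be tolerated. Probenecid could slow export, but it can also affect ion channels, so I would not add it by default to a sensitivity comparison.

My starting method is therefore that Cal-520 mixture in serum-free L15, for 60 minutes in the dark at the culture temperature, followed by three gentle washes and 20 to 30 minutes in locust recording saline. I am moderately confident in these conditions. Before fixing the method, I would run spare day-ten dishes from both rearing groups for the full forty minutes, checking that baseline fluorescence and the response to a repeated carbachol dose hold up.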